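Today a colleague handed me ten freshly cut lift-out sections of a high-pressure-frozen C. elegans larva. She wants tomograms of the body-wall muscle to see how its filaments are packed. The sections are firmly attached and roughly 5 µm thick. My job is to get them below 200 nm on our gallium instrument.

I am tempted to polish the fronts gently and then coat them. However, fresh sections have bare tops, and even a weak beam entering there can leave grooves that spoil the coating and cause curtains.

I will therefore give the tops about 20 seconds of organometallic platinum first. Next I will polish the leading faces through that layer at 1 nA, and only then coat them for about 60 seconds.

This approach comes from roots and has had mixed success elsewhere. I will check one worm lamella for platinum gaps and streaks before thinning the others.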